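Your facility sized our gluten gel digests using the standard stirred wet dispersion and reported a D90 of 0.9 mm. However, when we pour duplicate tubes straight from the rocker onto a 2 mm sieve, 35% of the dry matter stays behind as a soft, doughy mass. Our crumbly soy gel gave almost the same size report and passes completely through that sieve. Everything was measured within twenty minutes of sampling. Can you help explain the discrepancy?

Most likely our stirring and dilution pulled apart clumps that survive your gentle rocking and stay on the sieve. Gluten fragments stick together while crumbly soy stays separate, so both could give similar reports. Alternatively, the mass was missed during subsampling, or formed as the gluten drained on the sieve.

1. Gently tip a fresh tube into a dish and photograph it undiluted, tilting to see what moves as one clump. If the mass is already there, it is real. If not, sieve submerged in future.
2. Let us run that mass at minimal, then standard, stirring. If it disperses to around 0.9 mm, that supports breakup. If it survives, our measurement probably missed it.

For real clumps, report the gently sieved fraction above 2 mm and have us size only what passes. State your mixing method, since stronger agitation may reduce retention. Treat the existing D90 as describing dispersed fragments.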